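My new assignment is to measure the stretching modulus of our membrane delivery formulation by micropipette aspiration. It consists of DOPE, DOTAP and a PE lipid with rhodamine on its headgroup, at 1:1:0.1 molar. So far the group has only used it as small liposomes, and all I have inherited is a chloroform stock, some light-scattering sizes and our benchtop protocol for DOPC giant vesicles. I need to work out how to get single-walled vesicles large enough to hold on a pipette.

I should electroform this formulation with the chamber at 3 ± 1 °C. The rhodamine lipid makes up nearly 5 mol%, enough to count as a building material. DOPE/DOTAP alone stays lamellar over a wide range, but this much aromatic label promotes connections between bilayers from about room temperature, and inverted structures when warmer. Connected layers probably cannot peel apart, however fluid their chains are. Copying the DOPC protocol would leave me essentially nothing to aspirate, even with plasma cleaning and more voltage.

My procedure will be as follows.

1. I will spread about 15 µL of roughly 1 mg/mL stock on nitrogen-plasma-cleaned ITO and dry it under vacuum for 15 minutes.
2. I will close the chamber with a 1 mm spacer and fill it with 150 mM sucrose.
3. Once a probe on the chamber reads about 3 °C, I will swell under AC for three hours, keeping it cold throughout.
4. Over successive cold runs, I will step the amplitude up from our DOPC value. I must record diameters as well as yield, because cold swelling in stronger, faster fields may give smaller vesicles.
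5. I will treat the observation glass with 1 mg/mL avidin for 10 minutes and rinse it, to limit sticking.
6. I will transfer the sample into osmotically matched glucose, allow 30 minutes at 20 °C and count only vesicles that sink.

Once formed, they can go on the microscope at room temperature. Brighter fluid patches or an absence of flickering are no grounds for discarding them. If the bottom is empty, I will first check how cold the chamber really was.

The structural explanation is inferred, and 3 °C is a working value that may not be optimal. I can check the benefit for our label by running a second chamber on the bench with identical settings.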